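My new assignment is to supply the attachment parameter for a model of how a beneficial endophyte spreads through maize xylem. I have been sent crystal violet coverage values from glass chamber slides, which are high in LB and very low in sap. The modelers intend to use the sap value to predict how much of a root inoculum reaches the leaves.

That prediction depends on attachment to cellulose-rich walls, which bare glass might understate severalfold. The model could then send too many cells to the leaves. I will first remeasure in sap on bare and carboxymethyl cellulose–dopamine slides. Coating takes 20 mg/mL conjugate, 20 µL of 1 M NaOH per mL, a night at 37°C, and three rinses. After subtracting stained cell-free blanks, I will request predictions from both values. This wall mimic is only lightly tested and my slides omit flow, so the parameter stays provisional.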